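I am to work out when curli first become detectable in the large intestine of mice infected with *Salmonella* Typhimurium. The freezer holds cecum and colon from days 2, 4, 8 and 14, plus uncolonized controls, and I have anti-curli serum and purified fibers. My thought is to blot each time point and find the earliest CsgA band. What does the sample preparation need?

A missed band could make me date the onset too late. Infected colon treated once with formic acid leaves anti-curli signal at the top of the well, even while purified fibers give their monomer and dimer. So every washed SDS-insoluble pellet gets 90% formic acid, one hour at −80°C and a day of lyophilization, three times over, and the wells go onto the membrane.

Even then, a blank day 2 could reflect scarce curli or poor recovery. I'll report the first day with subunit bands and enter earlier blanks as "CsgA not detected."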